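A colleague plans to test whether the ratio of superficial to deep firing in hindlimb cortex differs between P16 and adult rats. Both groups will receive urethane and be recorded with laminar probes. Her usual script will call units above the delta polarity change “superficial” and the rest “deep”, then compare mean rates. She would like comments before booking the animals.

This split could manufacture an age difference. The polarity change falls in layers II–III in adults, near 400 µm, but in IV–V at P16, around 750–900 µm. Only the pups' “superficial” group would include middle-layer neurons.

She should first record two or three rats per age with dyed probes spanning the cortex and a distant reference, then locate the reversal and layer borders in shrinkage-corrected sections. I recommend booking those animals now and computing the ratios with the same anatomical boundary, III/IV, at both ages.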